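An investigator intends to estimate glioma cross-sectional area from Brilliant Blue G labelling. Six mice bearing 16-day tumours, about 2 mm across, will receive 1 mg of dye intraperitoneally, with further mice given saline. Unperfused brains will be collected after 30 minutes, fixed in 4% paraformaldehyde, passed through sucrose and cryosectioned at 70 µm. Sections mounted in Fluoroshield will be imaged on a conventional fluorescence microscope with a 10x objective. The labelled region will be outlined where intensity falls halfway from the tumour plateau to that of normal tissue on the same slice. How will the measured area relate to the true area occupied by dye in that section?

If your area came out wrong while the saline brains looked clean, the first place I would look is the imaging, because those controls cannot reveal blur. A conventional microscope collects light from the whole 70 µm thickness, so some tumour fluorescence will appear beyond the dye's real edge. With a typical 10x objective, I would roughly estimate that spread at a few tens of micrometres.

Your outlining rule largely cancels this. Blur moves light outwards and dims the inside of the edge by about the same amount, leaving the halfway point in place when the object is much wider than the blur. For a tumour of 1 mm radius, a 10% area error would require the entire contour to shift by about 50 µm. Even a 10 to 20 µm shift would give only 2 to 4%, and the systematic shift should be smaller than that. An edge slanting through the section is simply placed near its mid-depth position.

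The other thing saline cannot reveal is an uneven plateau. Blood in unperfused vessels or a dim necrotic core could move your threshold. However, this only shifts the outline substantially if the edge is very gradual or the contrast is poor. Taking the plateau from representative, unsaturated tumour, away from large vessels, should keep the effect small.

The measured area should therefore closely match the dye-rich area in that section, probably within a few percent for a reasonably sharp edge, with no important inflation from out-of-focus light. Small grazing sections and fine infiltrating strands will be less accurate, and where dye fades gradually, the outline represents its half-maximum extent. Whether that region matches the tumour's cellular boundary is a separate question, which a histological stain on an adjacent section would answer.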